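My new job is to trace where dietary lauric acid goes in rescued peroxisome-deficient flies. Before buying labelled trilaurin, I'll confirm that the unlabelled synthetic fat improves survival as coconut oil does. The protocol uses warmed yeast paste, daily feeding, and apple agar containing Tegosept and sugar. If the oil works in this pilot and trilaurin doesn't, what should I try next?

I'd be swapping a mixture for one component and trusting the old medium to stay innocent. But a stress tolerated with one treatment can become decisive with another, especially when it lands on something already broken.

These larvae have impaired mitochondria, and Tegosept (nipagin) can harm mitochondria. The synthetic fat probably adds a little toxicity, although the combined burden is an untested idea. I could easily blame trilaurin's high melting point and give up a perfectly usable tracer.

Since Tegosept can mask the pure fat's rescue without stopping the oil's, I'll change the agar first. I need plain, trilaurin and oil pastes over agar with and without it, for mutants and healthy controls, with five fresh plates of 25 first instars each. Dose and feeding stay fixed, and I'll note microbial growth. If trilaurin outperforms plain paste only without Tegosept, I'll do the labelling on that agar.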